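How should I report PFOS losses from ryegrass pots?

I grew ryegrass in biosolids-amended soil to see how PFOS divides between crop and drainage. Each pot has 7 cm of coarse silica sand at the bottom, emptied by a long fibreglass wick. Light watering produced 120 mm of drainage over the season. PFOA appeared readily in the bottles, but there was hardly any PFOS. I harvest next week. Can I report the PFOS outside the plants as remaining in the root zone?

The usual budget treats the bottles as everything that left the soil, but that overlooks storage in the sand. Your wick drains that layer, creating air-water interfaces that hold PFOS even though the grains sorb little.

Estimate the drainage needed for breakthrough as D = L(θ + KA). Use your thickness L = 7 cm, with provisional values of 0.07 for water content θ and 43 cm⁻¹ for interfacial area A. The partition coefficient K is about 0.15 cm for dilute PFOS and 0.007 cm for PFOA. PFOS thus needs roughly 65 mm per centimetre, or 460 mm, while PFOA needs only about 26 mm. Your 120 mm could produce exactly the contrast you describe.

At harvest, separate the sand without rinsing it and extract it with its pore water. Extract the wick too, and count both as losses from the soil.

These estimates could be wrong severalfold, so drip PFOS and bromide through a spare bed at your watering rate. Next season, try stainless mesh on a perforated support, checked the same way, or keep D below a tenth of expected drainage.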